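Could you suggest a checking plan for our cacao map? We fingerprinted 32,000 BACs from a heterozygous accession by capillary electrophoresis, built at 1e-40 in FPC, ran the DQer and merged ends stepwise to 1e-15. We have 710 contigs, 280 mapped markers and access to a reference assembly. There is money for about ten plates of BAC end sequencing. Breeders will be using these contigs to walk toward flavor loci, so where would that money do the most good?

The usual first move is to sequence across the 1e-15 merges, but that can miss chimeras formed at 1e-40. Joins with heavy band sharing pass the DQer's stricter retries, keeping their questionable (Q) clones, and often hold even at 1e-60.

Give most of your plates to Q-rich contigs. Compute Q clones over total clones and work downward to roughly 20%, or twice your average, skipping tiny contigs with one Q. Add contigs whose markers disagree on linkage group, especially Q-rich ones. Spend the remainder on late merges and random low-Q contigs.

Sample clones along each contig and mask repeats. Trust only uniquely placed, properly oriented end pairs spanning no more than about two mean insert lengths. Two or more clones on each of two chromosomes confirm a chimera. Watch for widely separated clusters within a chromosome too. If just one clone disagrees, drop it and keep the contig.

Try rebuilding confirmed cases more strictly, then cut the survivors so each piece anchors to one region. Only anchors justify cutting.

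The 20% guide is tentative and has not worked equally well everywhere. If your random sample yields chimeras just as often, widen the search.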